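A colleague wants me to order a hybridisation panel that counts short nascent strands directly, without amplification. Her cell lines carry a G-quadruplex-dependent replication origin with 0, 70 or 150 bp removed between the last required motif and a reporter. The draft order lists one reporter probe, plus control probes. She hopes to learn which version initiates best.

Skipping PCR does not help here, because a probe still samples one point on a peak. The deletions pull that point towards the motif, which could flatter the shortest origin, perhaps twofold. I will choose a parental probe centred about 330 bp downstream of the motif, then order probes 70 and 150 bp further along for the respective deletions. Each gets calibrated on its line's genomic DNA. That twofold figure is poorly established, so I will read all probes in all lines and compare signals at equal distances.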